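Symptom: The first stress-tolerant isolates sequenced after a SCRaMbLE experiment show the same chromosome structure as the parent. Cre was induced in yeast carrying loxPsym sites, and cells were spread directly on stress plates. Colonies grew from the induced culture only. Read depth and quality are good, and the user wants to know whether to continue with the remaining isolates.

Nothing on those plates required Cre to have acted. Cells escaping recombination avoid its damage and may make up most colonies, even when the uninduced control is blank. Repeat with a reporter that Cre inverts to switch on LEU2, selecting on stress medium lacking leucine. For old and new colonies separately, test random isolates by PCR across loxPsym sites and sequence some negatives. Estimate the rearranged share as p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives. Continue with confirmed isolates.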